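A protein that glows after dye treatment is easily taken to be correctly labelled. Yet if the intended cysteine is tied up in a disulfide, long incubation puts the dye on amines instead, and the product may still work in binding assays. A step trusted to do one job can quietly make other molecules.

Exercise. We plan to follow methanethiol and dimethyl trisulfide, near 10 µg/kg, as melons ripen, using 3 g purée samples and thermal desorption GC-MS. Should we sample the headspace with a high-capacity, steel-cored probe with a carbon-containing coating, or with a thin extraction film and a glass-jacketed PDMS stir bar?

Solution. Here too, a reactive molecule has a long opportunity to do something unintended. Sampling corresponds to the dye incubation, and polysulfides to the mislabelled protein. Methanethiol may oxidise on steel, although this is unproven, so ripening could seem to produce trisulfide when it really produces thiol.

Choose the second option. Coating alone does not predict recovery, and steel-cored probes, even with carbon, can miss methanethiol entirely. Suspend the film and one bar above the unstirred purée in a sealed 20 mL vial for 150 minutes at 40 °C, then desorb them together. Results differ between laboratories, so first spike purée with methanethiol alone at 10 µg/kg. The thiol should appear without any rise in disulfide or trisulfide.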